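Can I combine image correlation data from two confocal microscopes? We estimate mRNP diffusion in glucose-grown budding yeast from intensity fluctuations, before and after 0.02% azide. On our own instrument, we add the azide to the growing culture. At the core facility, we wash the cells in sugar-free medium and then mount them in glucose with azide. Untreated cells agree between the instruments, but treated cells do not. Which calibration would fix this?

Check the sample preparation before recalibrating. Azide added straight to a culture slows mRNPs about twice as much as the same dose after a sugar-free wash, whichever instrument you use. Stronger cytosolic acidification may be why, though that is unproven. Split one culture, run both preparations on one microscope at equal medium pH, and compare 1 − D(treated)/D(untreated) after 30 minutes, where D is the diffusion coefficient. Measure ATP, cytosolic pH and cell volume alongside. Then adopt one delivery at both sites, and pool only samples prepared that way.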